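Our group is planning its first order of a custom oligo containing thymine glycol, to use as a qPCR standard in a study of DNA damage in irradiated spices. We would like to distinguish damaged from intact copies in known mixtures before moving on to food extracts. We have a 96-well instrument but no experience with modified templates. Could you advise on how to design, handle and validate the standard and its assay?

I'd order an 80 to 100 base single-stranded oligo with one thymine glycol about 20 bases from its 3′ end, plus an identical undamaged control. Request purification, mild deprotection and mass confirmation.

Have one primer cover the lesion with an A and end one base past it. Taq extends that end poorly, whereas primers ending earlier allow more bypass. Sequence may matter, so test neighboring positions too.

- Store aliquots frozen in TE, avoiding heat and alkali. Dilute with carrier, away from your PCR bench.
- Use hot-start Taq, since proofreading enzymes lose most of the discrimination, and confirm 90 to 110% efficiency on intact template.
- Match inputs using a lesion-free amplicon, then test 0, 10, 25, 50, 75 and 100% intact mixtures in triplicate.
- If bypass limits discrimination, anneal a short, 3′-blocked complement over the lesion and digest with Endonuclease III. A full-length intact complement would amplify, limiting the shift to about one cycle.

Spike spice extracts to check for inhibition. Expect to need longer amplicons for real samples, where lesions will be too sparse and scattered to target with a primer.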